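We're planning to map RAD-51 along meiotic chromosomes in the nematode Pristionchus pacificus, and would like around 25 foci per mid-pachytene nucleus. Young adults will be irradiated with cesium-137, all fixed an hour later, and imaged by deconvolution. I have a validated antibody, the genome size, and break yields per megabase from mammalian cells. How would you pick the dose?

Radiation sterility is the usual concern, but animals fixed within the hour never need to breed. More important is that your only link between dose and response was measured in a different kind of cell. Such links silently retain that cell's characteristics. A gene delivery vector titrated on cells with its preferred receptor, for example, delivers far less than promised to cells with only a poor alternative. Scaling by genome size would similarly treat your germ cells as small mammalian cells, and might leave you with too few foci to map.

My reason for suspecting that direction is C. elegans. There, standard yields predict about two breaks per Gy, yet mid-pachytene nuclei can add only 0.7 foci, totalling about 12 at 10 Gy and 25 at 30 Gy. We don't know why, experience varies among labs, and your species needs its own check.

Treat 30 Gy as a first guess and run 0, 10, 20, 30 and 45 Gy. Count at least six gonads per dose across two replicates, interpolate, and verify in another batch. Because you're mapping, also divide traced axes into thirds and compare with unirradiated animals. C. elegans loses its outer-third bias at 60 Gy, so accept fewer foci if reaching 25 distorts the pattern.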